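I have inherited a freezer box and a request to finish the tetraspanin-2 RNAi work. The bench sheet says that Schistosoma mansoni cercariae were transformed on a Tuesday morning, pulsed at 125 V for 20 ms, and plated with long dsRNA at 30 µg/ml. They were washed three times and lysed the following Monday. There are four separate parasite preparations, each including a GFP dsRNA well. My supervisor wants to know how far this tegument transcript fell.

Seeing a pulse and three washes on one sheet makes me check the order of events. Newly transformed schistosomula get most of their effective long dsRNA from the surrounding medium, probably because the gut starts taking it in almost at once. Had the washes directly followed the pulse, I would expect only about half of a tegument message to disappear, and little or none of a gut message. With continued exposure, both usually fall by three quarters or more, even without electroporation.

These washes came on Monday, at harvest. The worms had already had six days at an effective concentration, so there is nothing to repair, and I can process the box as planned.

I will use primers outside the dsRNA region, normalise to our reference transcript, and subtract each GFP well's ΔCt from its partner's. Knockdown is 1 − 2^(−mean ΔΔCt), and I will calculate its interval on the cycle scale before converting. Experience with delivery differs between labs, so these four preparations will be my check on whether the expected drop holds here.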